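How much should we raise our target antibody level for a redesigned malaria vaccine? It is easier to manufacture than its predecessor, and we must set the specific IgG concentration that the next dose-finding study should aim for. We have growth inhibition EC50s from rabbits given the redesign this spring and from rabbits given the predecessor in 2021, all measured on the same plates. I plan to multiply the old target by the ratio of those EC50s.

Your two vaccines went into rabbits in different years. Cohort alone can shift potency per microgram of specific IgG two- to threefold, shared plates cannot correct it, and your target would inherit that error. The supporting evidence is sparse, so treat your multiplier as exploratory and test it.

Randomize one rabbit batch among both vaccines and negative controls, immunize concurrently, and use that geometric mean EC50 ratio with its confidence interval. Keep the 2021 samples for diagnosis: changed readings suggest drift or storage damage, while stable readings that differ from the fresh predecessor group suggest cohort or lot effects.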